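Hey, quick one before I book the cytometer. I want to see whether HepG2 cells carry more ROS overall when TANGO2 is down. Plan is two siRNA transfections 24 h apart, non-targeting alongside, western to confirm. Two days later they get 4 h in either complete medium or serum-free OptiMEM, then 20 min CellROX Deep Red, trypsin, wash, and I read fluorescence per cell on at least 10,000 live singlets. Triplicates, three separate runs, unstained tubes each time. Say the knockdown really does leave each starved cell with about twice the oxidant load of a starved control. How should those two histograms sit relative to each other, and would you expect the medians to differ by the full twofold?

If I imagine this giving the wrong answer despite a convincing western and clean unstained tubes, I look first at what happens between oxidant production and the cytometer, since neither control sees that.

Could the knockdown simply leave cells with more mitochondria, and so more signal? It could shift mitochondrial mass somewhat, but CellROX Deep Red reports oxidation largely in the cytoplasm, and isn't a stain for mitochondrial content. If extra mitochondria make extra oxidant, that is still more ROS per cell, which is what you're asking. It would only matter for a claim about output per mitochondrion.

Could I lose the most stressed cells in the washes or the live gate? To erase a twofold shift in the median, I'd have to lose a large share of the knockdown population selectively. Four hours in OptiMEM is mild for HepG2, so I think that unlikely, and floating cells or a lower live fraction would give it away.

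That leaves proportionality. The dye accumulates oxidised product over 20 minutes while competing with cellular antioxidants, and the reading also includes autofluorescence, unoxidised dye and any oxidation during harvest. Those shared contributions shrink the ratio, and unstained tubes reveal only the first. If they made up a third of the control signal, a true doubling would read as about 1.7-fold. They would have to dominate to hide it, which I wouldn't expect with prompt, matched handling.

So I'd book the cytometer. I expect the starved knockdown histogram to sit to the right of the starved control, with substantial overlap and perhaps a left shoulder of poorly transfected cells. A full doubling is only 0.3 of a decade on a log axis. The medians will probably differ by somewhat less, roughly 1.3- to 1.8-fold, and that would support higher overall ROS per cell.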